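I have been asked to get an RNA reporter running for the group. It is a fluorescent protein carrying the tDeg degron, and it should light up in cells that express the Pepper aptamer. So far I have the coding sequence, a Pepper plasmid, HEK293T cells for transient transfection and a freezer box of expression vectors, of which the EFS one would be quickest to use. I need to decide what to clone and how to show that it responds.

I should clone it under UbC and compare that with miniCMV before anything else. Darkness depends on cells destroying unbound reporter as fast as they make it. Even EFS can apparently outrun them, leaving bright controls and about twofold activation, where UbC should give nearer tenfold. Going weaker eventually costs signal, so miniCMV may fall between them.

I will run each construct with and without Pepper at our real readout time, holding aptamer expression comparable. Activation is the cytometry mean with Pepper divided by the mean without, and I must note any autofluorescence subtraction because it raises that number. I want the best ratio with an almost dark control and enough signal.

An untagged version under the same promoter should be about ten times brighter than my control, and MG132 should partly rescue the tagged protein. If a correct clone glows anyway, I will check its mRNA by qRT-PCR and go weaker.

The evidence for this ranking is narrow, so my own comparison decides.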